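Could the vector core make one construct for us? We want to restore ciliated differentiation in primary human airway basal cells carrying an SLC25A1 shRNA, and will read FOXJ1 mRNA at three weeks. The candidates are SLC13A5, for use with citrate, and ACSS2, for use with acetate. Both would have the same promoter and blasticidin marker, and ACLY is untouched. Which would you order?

One candidate refills the interrupted pathway, while the other reaches its end product from elsewhere. Those needn't be equivalent, probably because a metabolite's origin affects which reactions get to use it. Here acetate would yield acetyl-CoA without necessarily supplying the ciliary programme, and you could spend your only construct on a misleading negative.

Order SLC13A5. In these knockdown cells, ACSS2 with acetate reduces ciliated differentiation still further, even though the enzyme increases total acetyl-CoA. Citrate feeds ACLY directly, but basal cells have very little transporter to let it in. Culture the transduced cells with and without citrate, check that their citrate content rises, and score ciliated area as well as FOXJ1. Plan for an incomplete rescue that requires the added citrate.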